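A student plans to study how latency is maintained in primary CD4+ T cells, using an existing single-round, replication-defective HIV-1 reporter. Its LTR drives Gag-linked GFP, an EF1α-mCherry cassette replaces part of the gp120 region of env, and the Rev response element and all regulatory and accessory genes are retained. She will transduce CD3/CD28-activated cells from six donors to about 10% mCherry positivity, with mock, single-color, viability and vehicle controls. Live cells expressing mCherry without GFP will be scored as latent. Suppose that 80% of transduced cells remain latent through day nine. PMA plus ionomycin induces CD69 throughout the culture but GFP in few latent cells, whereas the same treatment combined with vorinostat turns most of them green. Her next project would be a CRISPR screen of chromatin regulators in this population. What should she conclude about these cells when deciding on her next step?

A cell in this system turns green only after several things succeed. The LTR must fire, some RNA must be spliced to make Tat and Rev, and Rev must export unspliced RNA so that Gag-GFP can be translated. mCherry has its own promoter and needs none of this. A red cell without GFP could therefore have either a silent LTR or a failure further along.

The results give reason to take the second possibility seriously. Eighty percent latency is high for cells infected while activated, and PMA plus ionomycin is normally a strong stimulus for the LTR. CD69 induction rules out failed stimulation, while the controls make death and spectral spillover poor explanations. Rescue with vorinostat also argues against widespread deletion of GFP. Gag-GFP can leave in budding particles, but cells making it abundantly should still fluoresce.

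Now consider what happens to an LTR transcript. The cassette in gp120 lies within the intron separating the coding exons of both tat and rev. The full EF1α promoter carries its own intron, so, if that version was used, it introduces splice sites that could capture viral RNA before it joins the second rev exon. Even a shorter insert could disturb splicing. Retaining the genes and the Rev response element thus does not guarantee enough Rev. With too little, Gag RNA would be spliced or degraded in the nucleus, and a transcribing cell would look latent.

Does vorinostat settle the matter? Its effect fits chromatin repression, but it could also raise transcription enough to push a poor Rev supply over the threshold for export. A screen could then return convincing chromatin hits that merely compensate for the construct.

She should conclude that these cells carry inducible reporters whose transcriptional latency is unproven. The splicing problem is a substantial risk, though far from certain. What test would separate the two? The same intron interrupts tat, so the cassette could deplete Tat as well as Rev, although results differ between labs on whether this placement depletes them and creates artificial latency. Because Tat sustains LTR transcription, a defective reporter could be just as quiet as a truly latent provirus, and finding little viral RNA in the red cells would not clear it. She needs a comparison in which the cassette itself is the variable.

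She should postpone the screen and transfect the reporter alongside its parent without the cassette, measuring correctly spliced tat/rev RNA relative to gag in DNA-free samples. A large deficit would implicate the design. She should then compare it in the same donors with a version carrying the cassette downstream of the second tat and rev coding exons, matching total transduction because extra proviruses can supply extra Tat. If the silent fraction shrinks and the need for vorinostat disappears, she should screen with the downstream reporter. If tat/rev RNA is normal and both designs behave alike, her original screen has a much firmer basis.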